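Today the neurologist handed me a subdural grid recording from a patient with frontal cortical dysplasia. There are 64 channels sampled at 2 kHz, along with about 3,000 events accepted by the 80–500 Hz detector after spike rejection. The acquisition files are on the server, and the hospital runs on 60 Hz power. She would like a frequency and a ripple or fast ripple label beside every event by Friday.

Two labels won't be enough. Acceptance only tells me that an event had energy above 80 Hz. A few large cycles at 68 Hz can manage that, and the spike rejector has no reason to object to them. I shouldn't be surprised if around one in five belongs below the band, though this patient could differ considerably.

So I need the acquisition files and a lower search limit together. Either a filtered trace or an 80 Hz floor would conceal the real peak.

I'll deal with the 60 Hz line first, then cut a second of wideband signal around each event and run a Stockwell transform. At the instant the filtered envelope is largest, I'll find the peak between 60 and 500 Hz and make sure a dip separates it from slower activity. Anything under 80 Hz gets a third label, gamma. Ripples run from there to just under 250 Hz, and fast ripples cover the remainder.

For close calls I'll inspect raw cycles, since spacing longer than 12.5 ms means below 80 Hz. The gamma rows stay in her table, as they may still mark epileptic tissue.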